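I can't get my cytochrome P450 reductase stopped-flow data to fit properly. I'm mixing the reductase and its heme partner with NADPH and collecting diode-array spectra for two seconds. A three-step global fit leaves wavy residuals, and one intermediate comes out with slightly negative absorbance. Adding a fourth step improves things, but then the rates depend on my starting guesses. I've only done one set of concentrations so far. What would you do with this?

I would keep the three-step fit as a provisional description and collect different data before adding steps. Most likely, a sequential model is being forced onto overlapping, reversible flavin and heme reactions. That can produce negative absolute spectra, while rates that follow your guesses mean the fourth step is undetermined.

I would work in this order:

1. Run singular value decomposition on the existing data, after removing the dead time and noisy wavelengths, to see how many components exceed the noise. Check that you are viewing species spectra, since difference and decay-associated spectra can legitimately be negative.
2. Exclude instrument effects with buffer shots and a shot without NADPH. Then repeat the reaction with less light or at a single wavelength, because the diode-array lamp can photoreduce flavins. If the kinetics change, attenuate the beam and add a UV cutoff filter. Ripples that also appear with buffer suggest lamp or mixing trouble.
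3. Remove oxygen, since reoxidation adds phases. Soak the flow circuit in dithionite, rinse with anaerobic buffer, and include 10 mM glucose, about 10 U/mL glucose oxidase and catalase.
4. Measure the reductase alone, at about 10 µM after mixing, with 10, 50, 100 and 200 µM NADPH. Follow flavin reduction near 455 nm and semiquinone near 590 nm. Purified reductase often contains air-stable semiquinone, so oxidize it with ferricyanide and desalt first.
5. Add the partner at three ratios, such as 0.5, 1 and 2 per reductase. If it is a P450, include substrate and CO to trap the ferrous heme. Collect on a logarithmic time base for 30 to 60 seconds, since an unfinished slow phase distorts the earlier ones.

Fit everything to one mechanism, fixing the known spectra and requiring nonnegative absorbance. Accept only rates that converge from widely different guesses. If it remains ambiguous, mix prereduced reductase with the partner to isolate heme reduction, and report the other phases as observed rates.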